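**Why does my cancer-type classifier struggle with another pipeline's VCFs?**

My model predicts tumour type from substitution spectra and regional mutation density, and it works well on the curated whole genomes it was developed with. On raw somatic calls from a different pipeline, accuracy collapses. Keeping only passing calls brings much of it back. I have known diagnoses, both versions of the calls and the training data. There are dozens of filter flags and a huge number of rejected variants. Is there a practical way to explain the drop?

**Best answer**

Yes. Start by testing whether one kind of false call is responsible for most of it. A long list of flags suggests many small problems, but that assumption can make you underestimate the benefit of one removal severalfold.

1. Reserve some tumours for confirmation. Score the others with raw and filtered calls, using identical model weights. Average several runs if the model subsamples mutations.
2. Build 96-class trinucleotide spectra for rejected calls, passing calls and training data, matched by tumour type.
3. Rank classes by their excess among rejected calls. Give priority to those inflated in unrelated cancers.
4. Examine the wider sequence around the leading classes, especially for single-base repeats.
5. Remove each candidate separately from the raw files and rescore. Select calls by flag or repeat context so that real mutations of that class survive. Leave all other rejected calls in place.
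6. Calculate share recovered = (accuracy after removal − raw accuracy) / (filtered accuracy − raw accuracy).
7. Repeat the best removal in the reserved tumours. As a control, remove equally many rejected calls from other classes. If no candidate stands out, try cumulative removal.

Step 5 matters most, as one removal can close something like four-fifths of the gap. The likely explanation is that a systematic error biases all samples alike and displaces real mutations after normalisation. Each false call also has a position, so it corrupts both of your feature sets.

That explanation has not been tested directly, and the size rests on little evidence, so use step 6 to find yours. Exomes, other platforms and broad errors such as germline contamination may behave differently.

Continue to filter fully for real predictions, because the targeted fix is partial. Do not expect a different architecture to rescue raw input. Investigate any deficit left after filtering separately, since it may come from caller differences or cohort biology.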